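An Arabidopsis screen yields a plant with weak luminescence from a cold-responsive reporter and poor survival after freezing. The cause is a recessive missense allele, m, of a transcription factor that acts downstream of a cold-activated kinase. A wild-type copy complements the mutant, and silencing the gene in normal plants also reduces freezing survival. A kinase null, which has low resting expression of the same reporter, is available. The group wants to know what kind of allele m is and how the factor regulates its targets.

**1. Most people would start by adding up recessiveness, complementation and silencing to get "a broken activator." Why is that insufficient?**

A factor may repress until a signal converts it into an activator. A version unable to convert would dim the reporter, yet could be recessive and complemented, perhaps because normal protein outcompetes it. Both constant repression and silencing prevent cold induction, so both reduce survival. For now, report only a recessive missense allele and its phenotypes. The evidence for this trap comes from one gene, so its frequency is unknown and m needs testing directly.

**2. Which experiments classify m?**

Above all, silence the gene in m/m itself. Treat wild type in parallel, include empty vectors, and score luminescence and survival separately. Restored luminescence means the mutant product actively causes the defect. Survival should improve only toward the null level. An unchanged plant is inconclusive unless silencing is verified.

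Next obtain nulls, preferably two independent ones. If silencing restored the signal, one route is to mutagenize m/m, screen for bright descendants and look for stop codons within the gene.

Compare wild type with m/m, m/+, m/null, null/+ and null/null. If m/m and m/null are both worse than null/null, the protein has a harmful activity, however normal m/+ appears. If m matches the null or is milder in every readout, and effective silencing does not revert it, it is a loss of function.

**3. Which experiments reveal the normal protein's role?**

Measure several endogenous targets in nulls and wild type, both warm and chilled. Lost induction indicates a positive role. Normal expression in the warm leaves repression possible, because resting signaling may already relieve it.

Then combine the factor null with the kinase null. Restored basal expression shows that the factor represses without signaling, which together with lost induction supports a switch. The double should resemble the factor null, and weaker suppression suggests other kinase outputs. Finally, reintroduce the wild-type factor and check that expression drops again.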